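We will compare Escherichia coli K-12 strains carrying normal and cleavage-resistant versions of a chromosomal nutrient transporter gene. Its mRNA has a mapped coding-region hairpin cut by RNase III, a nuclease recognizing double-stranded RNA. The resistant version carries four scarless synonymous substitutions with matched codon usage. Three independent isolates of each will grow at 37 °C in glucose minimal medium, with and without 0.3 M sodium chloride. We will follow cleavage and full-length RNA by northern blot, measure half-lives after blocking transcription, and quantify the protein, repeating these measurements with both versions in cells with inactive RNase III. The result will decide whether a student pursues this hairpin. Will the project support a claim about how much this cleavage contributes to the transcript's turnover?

Decay rates through parallel routes add, so the fraction of turnover due to this cut is one minus the ratio of the normal half-life to the resistant half-life. For a typical message lasting three minutes, a cut responsible for half of decay would extend that to six minutes, and one responsible for a quarter would extend it to four. With about 10 percent scatter per measurement, three isolates give roughly 8 percent error on the ratio. We should clearly resolve a major contribution and put a useful upper limit on a minor one, which is enough for the student's decision.

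The four substitutions might also alter translation, folding or attack by another nuclease, even with matched codon usage. Any such effect should persist when RNase III is inactive, so comparing both versions in that background lets us separate it from cleavage. The northern blots will also show directly whether the substitutions abolish the cut or merely move it.

Inactivating RNase III slows growth and raises polynucleotide phosphorylase levels, which could change decay generally. However, both versions experience those changes, and our main estimate comes from cells with normal enzyme. Growth dilution is small anyway, since an hour's doubling time removes about 1 percent of the RNA per minute, against more than 20 percent for decay.

Salt could change transcription or RNase III activity, and blocking transcription has its own side effects. Half-lives separate decay from synthesis, and we compare the versions within each medium, so a salt-dependent contribution would be a finding in itself. Polymerases already under way finish a gene of a couple of kilobases in about a minute, adding the same short lag to both curves. Steady-state RNA levels give an independent check, because the promoters are identical.

Yes, we can be quite confident that the project will support a claim about this cleavage's contribution under these conditions, whether it proves large or small. The work should proceed as designed.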